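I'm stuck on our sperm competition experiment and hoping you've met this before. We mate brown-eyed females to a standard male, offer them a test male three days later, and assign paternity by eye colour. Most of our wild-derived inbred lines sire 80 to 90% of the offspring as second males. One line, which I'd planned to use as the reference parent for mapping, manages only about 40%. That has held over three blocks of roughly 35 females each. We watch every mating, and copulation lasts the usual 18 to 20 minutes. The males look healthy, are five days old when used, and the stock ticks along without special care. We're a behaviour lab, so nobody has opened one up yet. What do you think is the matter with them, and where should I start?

My best guess is that they transfer too few sperm because inbreeding has fixed a partial defect in sperm production, which routine stock keeping would hide. Poor sperm storage or weak seminal fluid comes next.

Dissect ten five-day-old virgin males in saline beside a good line. Thin seminal vesicles suggest low production, so follow up with phalloidin and DAPI staining of testes. If that leaves thin vesicles unexplained, try electron microscopy of mature sperm bundles, which can fail to separate despite normal staining. If the vesicles are full and the sperm swim, compare sperm in females 30 minutes and one day after mating to separate transfer from storage.

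Also mate males singly to brown-eyed virgins and check egg hatch, survival and eye colour, since dying or misclassified offspring mimic low paternity.

I'd choose another reference parent, but cross this line to it, as the difference is worth mapping.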